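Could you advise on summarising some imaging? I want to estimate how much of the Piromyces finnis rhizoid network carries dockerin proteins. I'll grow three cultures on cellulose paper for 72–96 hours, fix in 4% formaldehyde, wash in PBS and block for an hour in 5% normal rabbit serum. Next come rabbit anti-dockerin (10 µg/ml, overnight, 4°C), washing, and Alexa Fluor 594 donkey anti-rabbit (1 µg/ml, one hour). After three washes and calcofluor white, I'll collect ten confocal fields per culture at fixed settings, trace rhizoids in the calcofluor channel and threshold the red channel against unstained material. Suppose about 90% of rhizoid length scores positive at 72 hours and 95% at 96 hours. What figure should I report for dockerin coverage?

Indirect immunofluorescence relies on the primary being the only thing in the specimen that the secondary recognises. Here the block is rabbit serum and the secondary is anti-rabbit, so I don't think that holds. Five per cent serum contains roughly 500 µg/ml rabbit IgG, about fifty times the primary concentration. Washing will remove much of it, but whatever remains on the sticky sites it was meant to block becomes a target for the donkey antibody.

Would rhizoids retain enough to matter? Routine protocols assume thin, readily washed animal cells, whereas this is a fixed, protein-coated wall network tangled in porous paper. I'd expect some IgG retention along much of its length. Because the threshold comes from unstained material, even a faint coating could score positive, giving 90–95% regardless of dockerin distribution. That control accounts for autofluorescence but sees none of the antibody background.

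Calcofluor also stains cellulose, so paper fibrils could enter the traced length. Morphology should exclude the large fibres, making this a smaller concern.

I wouldn't report either figure as dockerin coverage, or interpret the rise between days. Dockerins may well be widespread, but this staining cannot show how widespread. I'd repeat on fresh samples blocked with normal donkey serum or IgG-free BSA, include a no-primary control, and set the threshold using non-immune rabbit IgG at 10 µg/ml with identical secondary and calcofluor staining. Then I'd report the positive fraction of rhizoid length per culture. Omitting the primary from the original protocol would show how much signal the rabbit block contributes.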